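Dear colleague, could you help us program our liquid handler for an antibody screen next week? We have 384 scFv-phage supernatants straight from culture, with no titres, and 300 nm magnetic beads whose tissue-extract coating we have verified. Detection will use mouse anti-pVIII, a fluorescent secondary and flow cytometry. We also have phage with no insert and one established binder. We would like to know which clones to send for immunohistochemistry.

Most people would program a wash immediately after phage binding. I would omit it, because phage adsorbed nonspecifically survive it and stain, making abundant clones look specific. Free phage left in the well probably divert excess antibody, and can suppress that background without hiding binders.

This has little validation beyond one system, so begin with a pilot. Run your insert-free phage across 10^8 to 10^10/mL, with that wash switched on and off. Choose the setting with the most constant background, and confirm that your established binder remains distinct. Repeat the pilot if you increase the anti-pVIII.

With the wash off, dispense 40 µL of beads (about 200 ng of protein) and 100 µL of supernatant, and hold overnight at 4°C. Dispense anti-pVIII into that same liquid at 1 µg/mL and shake for one hour at room temperature. Then pellet, wash once with PBS, and stain with secondary at about 4 µg/mL.

Acquire 10,000 events per well. As a working cutoff, flag geometric means at least double the control series average, then titre and sequence those clones for confirmation by immunohistochemistry.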